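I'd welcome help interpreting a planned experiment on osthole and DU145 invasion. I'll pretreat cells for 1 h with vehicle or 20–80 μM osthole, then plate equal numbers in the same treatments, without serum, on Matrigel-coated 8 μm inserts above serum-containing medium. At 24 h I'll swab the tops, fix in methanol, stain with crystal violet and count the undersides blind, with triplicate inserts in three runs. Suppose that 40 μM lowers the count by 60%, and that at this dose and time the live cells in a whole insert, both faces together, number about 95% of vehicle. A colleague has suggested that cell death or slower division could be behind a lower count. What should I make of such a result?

Let's put your colleague's idea into numbers. Death or slower division could lower the underside count simply by leaving fewer cells, so we ask how many would have to be missing. If each cell invaded as well as before, a 60% drop would need the live population to fall to about 40% of vehicle. We have 95%, measured in the insert at the same dose and time. Dividing 0.40 by 0.95 gives an invaded fraction about 42% of vehicle, which barely changes the result.

Could a small loss be concentrated among the invaders? If very few cells cross, the total could hide that. But osthole would have to kill those cells preferentially, or stop them dividing, while sparing their neighbours. DU145 cells manage roughly one division at most in 24 hours, and invaders spend only part of that time underneath in serum. Even a complete block there would struggle to produce a 60% drop.

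So we can read this as 40 μM osthole reducing invasion by nearly 60%, with death and slower division contributing little. The 80 μM dose would need its own live count. To learn whether the effect is on general movement or specific to crossing matrix, we would next run uncoated inserts alongside.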